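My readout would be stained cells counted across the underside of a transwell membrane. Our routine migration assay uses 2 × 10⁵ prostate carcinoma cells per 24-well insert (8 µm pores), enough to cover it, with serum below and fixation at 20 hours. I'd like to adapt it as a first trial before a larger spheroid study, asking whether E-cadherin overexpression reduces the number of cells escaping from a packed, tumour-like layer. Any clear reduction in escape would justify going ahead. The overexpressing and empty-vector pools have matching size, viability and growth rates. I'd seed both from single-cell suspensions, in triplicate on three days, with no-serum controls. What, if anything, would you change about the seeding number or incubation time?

The first requirement is that the cells form a packed layer. A typical 24-well insert has an area of about 0.33 cm². A rounded cell 15 µm across covers about 180 µm², so 2 × 10⁵ cells cover roughly 0.36 cm² before spreading. This agrees with the stated coverage and means that most cells will touch neighbours as soon as they settle. Fewer cells could leave gaps, while more would mainly pile up away from the pores.

The next issue is whether cells seeded singly can escape before E-cadherin restrains them. Settling takes tens of minutes, and adhesion between touching cells should develop over the next few hours, allowing for replacement of any E-cadherin cleaved during harvesting. Attachment and passage through an 8 µm pore also take hours. Some early cells may cross, but roughly 15 of the 20 hours should remain after contacts form. Even if a quarter of control crossings occurred too early to be affected, a true 50% reduction would still appear as about 38%. That dilution is acceptable when any clear reduction is enough to proceed.

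A ceiling on the count could also hide a difference. However, a typical membrane has tens of thousands of reusable pores and room underneath for tens of thousands of cells. The same seeding number and duration already serve for routine counting, and the predicted effect moves the count downwards, away from that ceiling. The serum gradient will weaken with time, but both pools start with the same gradient, and the no-serum wells show how much crossing depends on serum. A longer incubation would add time under a weaker gradient, while a shorter one would give more weight to the period before junctions form.

Finally, fewer cells underneath could reflect poorer survival, slower division or greater difficulty fitting through the pores. The matched viability, growth rates and size address those alternatives, and three separate days will show whether a reduction is reproducible. Whether it holds in three dimensions is the question for the spheroid study.

Neither setting needs changing. The trial should go ahead with 2 × 10⁵ cells per insert and fixation at 20 hours.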